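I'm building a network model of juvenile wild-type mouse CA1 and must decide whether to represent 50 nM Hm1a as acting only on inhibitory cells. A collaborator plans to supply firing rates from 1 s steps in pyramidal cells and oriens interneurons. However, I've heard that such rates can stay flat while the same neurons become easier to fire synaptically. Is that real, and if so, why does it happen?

Yes, it is real. Step rates can change very little while oriens interneurons go from answering about half of a fixed set of shocks to about four in five. Wild-type pyramidal cells also fire more readily, despite intact inhibition.

Hm1a lowers threshold by a few millivolts, and the likeliest account is that so small a shift decides close calls but scarcely affects a long train. Synaptic input might get an extra boost from the dendrites, although simply probing near threshold could explain its advantage.

For your model, ask your collaborator to set Schaffer collateral shocks to four to six spikes out of ten at 1 Hz in each cell, without blockers, then repeat at identical strength in Hm1a. Request thresholds from 10 ms rheobase pulses, measured at 10 mV/ms, and time-matched vehicle groups. Get fiber volleys and field EPSPs as well, since the field EPSP can increase and your synaptic weights may need adjusting.

Drop the inhibitory-only assumption, and fit both populations to the group changes in threshold and spike probability.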